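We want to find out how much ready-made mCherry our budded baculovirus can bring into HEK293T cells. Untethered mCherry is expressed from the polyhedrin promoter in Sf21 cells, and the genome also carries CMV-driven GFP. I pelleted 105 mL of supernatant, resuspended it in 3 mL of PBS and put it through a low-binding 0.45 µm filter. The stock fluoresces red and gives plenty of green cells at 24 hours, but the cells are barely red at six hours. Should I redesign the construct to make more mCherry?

Your two colours arise by different routes. GFP is made from delivered DNA, whereas mCherry arrives as protein trapped beneath the viral envelope. Filtering a concentrate can cripple the second route and leave the first nearly intact, and a low-binding membrane is no assurance. Shearing of the loose envelope is the likely explanation, though it is unproven. A red stock tells you little, because escaped mCherry still glows.

Keep the construct and prepare a fresh batch.

1. Remove cells at 4,000 × g for 10 minutes, then filter the supernatant through 0.45 µm PVDF while it is still dilute.
2. Spin in sterile tubes for 90 minutes at 80,000 × g.
3. Gently take up the pellets from 105 mL in 3 mL of ice-cold sterile PBS, pH 7.4.
4. Do not filter again. Dispense aseptically and culture a sample, remaking the batch if anything grows.

To confirm the diagnosis, filter one spare aliquot and compare it with an untouched one at equal, non-saturating transducing units per cell. Weaker red at six hours with matching green at 24 hours indicates that the filter cost you cargo.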